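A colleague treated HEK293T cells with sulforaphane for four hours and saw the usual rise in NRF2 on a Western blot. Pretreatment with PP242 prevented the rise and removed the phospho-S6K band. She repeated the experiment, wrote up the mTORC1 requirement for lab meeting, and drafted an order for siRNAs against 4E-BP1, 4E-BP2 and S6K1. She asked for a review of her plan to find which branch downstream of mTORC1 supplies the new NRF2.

The order should wait, because both branches assume that PP242 acted through mTOR. In HEK293T cells, PP242 can block NRF2 induction while Torin1, rapamycin and starvation leave it intact, which points to another target. Losing phospho-S6K confirms mTORC1 inhibition without showing what stopped NRF2, and an off-target effect would repeat just as reliably.

She should run vehicle, PP242, Torin1, rapamycin (20–100 nM), and serum and amino acid starvation together, each with and without sulforaphane. Torin1 matters most, since it is a chemically distinct active-site inhibitor. Starting it at 250 nM, she should titrate it and PP242 to equal suppression of phospho-S6K and phospho-4E-BP1. Induction is loading-normalized NRF2 with sulforaphane minus that without, and each treatment's induction should be tested directly against vehicle's.

If both active-site inhibitors block induction, genetic confirmation and then her branch experiments are justified. If only PP242 does, she should report a probable off-target effect. Evidence for the discrepancy is thin and other labs' results are mixed, so her own comparison should decide the purchase.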